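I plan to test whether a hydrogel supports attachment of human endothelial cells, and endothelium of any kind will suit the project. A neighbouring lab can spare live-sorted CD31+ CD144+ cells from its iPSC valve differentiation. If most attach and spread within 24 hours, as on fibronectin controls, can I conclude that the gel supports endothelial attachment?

Best answer: You are naming cells by a marker pair, which causes trouble when the pair also captures cells outside the category you mean. Their behaviour then gets attributed to your target. In valve differentiations, this gate collects vascular cells along with endocardial ones. Someone making a subtype claim would therefore need to sort LEPR+ CLDN5− cells, excluding CLDN5+ vascular cells and avoiding NPR3, which valve endothelium lacks.

But you say that any endothelium will do, and both populations belong in that category. Use the CD31+ CD144+ cells as supplied. If they attach and spread, you can report that the gel supports attachment of human iPSC-derived endothelial cells.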